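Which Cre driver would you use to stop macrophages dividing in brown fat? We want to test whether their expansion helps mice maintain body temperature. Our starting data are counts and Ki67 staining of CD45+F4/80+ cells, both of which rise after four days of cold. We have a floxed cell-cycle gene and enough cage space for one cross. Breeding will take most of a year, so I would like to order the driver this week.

**Best answer:** Most people would order a broad myeloid driver such as LysM-Cre and look for a fall in F4/80+ Ki67. You could get that fall without macrophage division ever having mattered. Your gate includes monocyte-derived dendritic cells, which expand in the cold, and that driver can affect them too. Monocyte fate mapping alone won't separate them, since monocytes produce both types.

Single-cell data place proliferation mainly in dendritic cells, while the accumulating macrophages show little and are probably recruited. This rests on transcripts from one depot and time point, so check it before breeding.

Give warm and cold mice a two-hour EdU pulse on day three or four. Gate out eosinophils and monocytes, define macrophages as CD64+MerTK+, and identify CD11c+MHCII+ dendritic cells among the remainder, adding CD11b and CD209a for the monocyte-derived subset. Record each population's count per depot and EdU+ fraction, then back-gate the labelled cells onto those markers.

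Order a driver only if macrophage labelling still rises with dendritic cells excluded. Otherwise, your cages are better spent testing recruitment.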